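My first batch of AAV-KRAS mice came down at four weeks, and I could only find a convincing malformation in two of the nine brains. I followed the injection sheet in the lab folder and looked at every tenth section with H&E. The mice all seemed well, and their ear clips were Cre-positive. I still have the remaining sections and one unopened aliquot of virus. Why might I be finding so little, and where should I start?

My best bet is that you're missing small lesions, with weak induction a close second. Start with the remaining sections and keep the aliquot frozen for now. These are the causes I'd consider, in order:

1. The survey may be too insensitive. Early malformations collapse after fixation and are easy to overlook on H&E, and with 30 to 40 µm sections you're skipping about a third of a millimetre each time, which can be a whole lesion. Stain a closer series for CD31 or podocalyxin, including the olfactory bulbs and hindbrain, and compare it with a control. Perls' stain can flag old bleeds.
2. Too little virus may have reached the endothelium. Intravenous and retro-orbital injections are easy to miss while learning, so practise with dye and have someone watch. Check the sheet's volume against this lot's titre, since it may have been written for another prep, and confirm the capsid and route. Thaw on ice and avoid refreezing.
3. Recombination may have been poor. A Cre-positive ear clip only shows that the gene is present. If the line is CreERT2, check the tamoxifen dose and timing, and make it fresh and fully dissolved.
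4. Four weeks may be too early, particularly if you injected adults. Ask whoever wrote the sheet what yield they got and when. Do this before raising the dose, since a protocol for long survival may deliberately give only one or two lesions per brain, and some brains none by chance.

The quickest test is to co-stain vessels for the vector's tag or reporter, or for mutant KRAS, using your two positive brains as the benchmark. Widespread expression with dilated tangles means you were missing lesions, while expression in normal vessels suggests they need longer. Unless the dose is meant to be sparse, little expression points to delivery or recombination, which qPCR for vector genomes in spare sections can help separate. See also whether the two positives share a litter or injection day.

If it's still unclear, use the last aliquot on three or four mice with an experienced injector, saving a few microlitres for re-titring. Latex casting at harvest will show malformations and shunting far better than H&E.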